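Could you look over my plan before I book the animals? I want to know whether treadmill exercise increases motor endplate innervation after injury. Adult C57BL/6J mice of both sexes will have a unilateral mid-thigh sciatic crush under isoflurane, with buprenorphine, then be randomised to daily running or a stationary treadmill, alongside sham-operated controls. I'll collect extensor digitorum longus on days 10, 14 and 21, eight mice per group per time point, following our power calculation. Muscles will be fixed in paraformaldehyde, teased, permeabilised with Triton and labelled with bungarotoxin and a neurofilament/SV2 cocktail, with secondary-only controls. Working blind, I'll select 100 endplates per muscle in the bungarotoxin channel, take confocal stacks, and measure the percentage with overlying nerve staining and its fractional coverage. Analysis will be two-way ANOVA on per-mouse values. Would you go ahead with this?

The main thing to check before booking is whether your sampling catches reinnervation in progress, because mice recover so well from a crush that both groups will eventually approach complete occupancy. As a rough estimate, axons must travel 20 to 25 millimetres from mid-thigh to the extensor digitorum longus. At about 3 millimetres a day, after a delay of a day or two, they should arrive around days 8 to 11 and occupy most endplates over the following week.

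Day 10 should therefore catch early arrival, day 14 substantial but probably incomplete recovery, and day 21 something near the plateau. A late sample alone could hide an exercise effect, but your series spans the likely transition. Fractional coverage also continues to increase after first contact, so it should remain informative when the percentage of contacted endplates levels off. An early difference that closes by day 21 would indicate faster reinnervation, and the treatment-by-time interaction in your analysis can address that.

Leftover staining from the original terminals could mimic reinnervation, but these fragment and are largely cleared within a few days, well before your first collection. Loss of denervated endplates could bias the denominator, but receptor clusters persist for weeks, and selecting them in the bungarotoxin channel avoids favouring innervated ones. Antibodies penetrate more slowly than the toxin, which could create falsely vacant endplates. Teasing and Triton reduce that risk, and sham muscles, which should be almost fully innervated, would expose it. Combining neurofilament with SV2 also helps reveal young terminals that contain few vesicles.

Buprenorphine and handling apply to both injured groups, while the stationary treadmill matches exposure to the apparatus. Running should be feasible because the other limbs and the proximal muscles compensate for the weak foot.

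I would go ahead as planned. I am fairly confident that the schedule and measurements can detect a meaningful change in anatomical reinnervation, with days 10 and 14 the most likely to show any difference between groups.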